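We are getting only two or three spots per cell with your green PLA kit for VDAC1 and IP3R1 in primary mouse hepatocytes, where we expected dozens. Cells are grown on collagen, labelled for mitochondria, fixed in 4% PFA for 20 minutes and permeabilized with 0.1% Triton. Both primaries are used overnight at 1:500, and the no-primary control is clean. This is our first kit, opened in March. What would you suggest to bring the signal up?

My best bet is that the primaries are too dilute. PLA needs both bound at the same site, so weak binding by either cuts the count sharply, and your clean control suggests room to go higher. I would work through these in order:

- Titrate the antibodies. Try both at 1:50, 1:100 and 1:200 overnight at 4 °C, with single-primary controls at the highest concentration. Hepatocytes express more IP3R2 than IP3R1, so the IP3R1 antibody may well be limiting.
- Improve epitope access. Twenty minutes in PFA can mask epitopes in these dense cells. Try 10 minutes, quench with 100 mM glycine, and permeabilize with 0.2 to 0.3% Triton for 10 to 15 minutes. A collagen overlay also hinders access, so use a thin coating only.
- Include a well without the mitochondrial label. MitoTracker Red CM-H2XRos at 500 nM can lower green PLA counts, though this is uncertain for lower doses or other dyes. If omitting your label helps, count on unlabelled coverslips and stain a parallel set to show location.
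- Check whether spots are being hidden. Hepatocytes autofluoresce strongly in green, and a bright mitochondrial label can add to the background. Collect z-stacks, since one plane misses many spots. Far-red detection is the better choice if background is high.
- Confirm the enzymes are active. They should have stayed at -20 °C and be added just before use. Drain off wash buffer first, then ligate for 30 minutes and amplify for 100 minutes at 37 °C in a humid chamber, using room-temperature wash buffers.

The quickest way to separate these is to run ordinary immunofluorescence for each primary alongside a positive control PLA, such as two antibodies from different species against one abundant protein, on cells without the mitochondrial label. Weak immunofluorescence points to the antibody or fixation, while good staining with a failed positive control points to the reagents or handling. In that case, send us the lot number and images.

If both checks pass and counts stay low, try a validated IP3R2 antibody with VDAC1, or VDAC1 with GRP75. It also helps to fix within about a day of plating, because hepatocytes change quickly in culture.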